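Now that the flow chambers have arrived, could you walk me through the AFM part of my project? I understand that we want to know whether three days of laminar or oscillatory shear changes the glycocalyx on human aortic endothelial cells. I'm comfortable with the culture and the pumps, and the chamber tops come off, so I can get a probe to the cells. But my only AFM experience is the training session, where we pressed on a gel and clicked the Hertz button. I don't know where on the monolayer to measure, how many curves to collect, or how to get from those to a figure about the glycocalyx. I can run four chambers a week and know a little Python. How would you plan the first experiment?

Spend the first week showing that you can detect the glycocalyx. Run four laminar chambers, and measure two before and after heparinase III and two before and after buffer alone. Then run two laminar and two oscillatory chambers weekly for at least three weeks.

Use a roughly 5 µm spherical probe on a 0.01 to 0.03 N/m cantilever. Calibrate sensitivity on bare glass in liquid and the spring constant thermally. Measure live cells at 37 °C in HEPES-buffered medium with 1% albumin, staggering chambers so each is finished within about an hour of stopping flow.

Aim over and beside the nucleus, since thin edges feel the substrate. Collect a 4 by 4 grid, at 3 µm spacing, on 10 to 15 random cells per chamber. Start at 2 µm/s with a 4 µm ramp and 1 to 2 nN maximum force, checking for a flat baseline.

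Hertz alone mixes coat and cell, so use Sokolov's brush model on the approach curves. In Python, subtract the baseline, fit Hertz to the high-force portion, subtract the cell's deformation, and fit force against the remaining separation to obtain brush length. Check that shifting the fitting window barely changes it on covered sites.

Your monolayers may be patchy, and bare sites return spurious short lengths, making lost coverage look like thinning. Before rejecting curves, plot log high-force modulus against log length. A uniform coat needs no classification. If a separate short, stiff cluster appears and grows with digestion, treat it as bare. Split the curves with a two-component Gaussian mixture, plot covered fraction separately and take length only from covered sites.

Plot each cell's median brush length faintly, with chamber averages on top, coloured by week. Run statistics on chambers, accounting for week, and show the enzyme control alongside.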